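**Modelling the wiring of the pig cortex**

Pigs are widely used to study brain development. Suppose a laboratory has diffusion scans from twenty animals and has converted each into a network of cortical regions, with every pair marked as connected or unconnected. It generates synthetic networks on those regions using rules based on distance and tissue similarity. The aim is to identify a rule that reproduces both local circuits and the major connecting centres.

The conventional measure is max(KS). For degree, clustering, betweenness and edge length, find the greatest separation between the real and synthetic cumulative distributions, then take the largest of the four.

A low value chiefly certifies short-range structure. In human networks, relocating short edges while preserving length raises it more than relocating long edges, mainly by altering clustering. Yet relocating long edges does more to reshuffle hubs. The second step below is therefore the essential one.

1. **Calibrate the score.** Gradually replace empirical edges with absent edges of similar length, moving none twice. Use shortest-first, longest-first and random sequences. Average about 30 runs, recording every KS component and the nodal degree correlation.
2. **Measure placement directly.** For short, intermediate and long edges separately, report shared edges divided by empirical edges, and false edges divided by generated edges. Human cutoffs are roughly 30 and 90 mm, so pigs need smaller ones. Report degree rank correlation as well. A well-scoring model may find most short edges and almost no long ones.
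3. **Fit controls.** Use one model based on distance alone and another based on similarity between spatially smoothed random maps. If these match the tissue rule, its score is no evidence of mechanism.
4. **Set a realistic target.** Compare pairs of real animals at the same density and parcellation, since parcel size affects the benchmarks. Require the model to reach their range for both max(KS) and degree correlation.
5. **Examine the rule.** Within narrow distance windows, 10 mm in humans, compare how often the most probable quarter of edges exist with the window's connection density. Chance performance at long distances calls for a new rule, because rescoring its samples is unlikely to restore hubs.

Support comes from binary human cortical tractography, and the rewiring pattern rests on one network, so use the first step to confirm it in pigs. Weighted and subcortical networks remain untested. Where only distributions matter, max(KS) is still serviceable.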